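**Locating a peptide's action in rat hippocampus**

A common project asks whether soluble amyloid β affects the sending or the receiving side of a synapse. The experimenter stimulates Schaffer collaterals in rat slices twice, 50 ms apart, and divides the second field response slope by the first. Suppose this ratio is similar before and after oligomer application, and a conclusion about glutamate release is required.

A paired-pulse ratio reflects the receptors that detect glutamate as well as the terminals that supply it. Its stability under amyloid therefore leaves release undetermined. Compare FM1-43 destaining in oligomers and vehicle, allowing for enhancement at low concentrations and suppression at higher ones.

Prior desensitization of AMPA receptors may disguise enhancement, but this proposal awaits replication, and laboratories differ on whether desensitization usually depresses the ratio. Check your own preparation with a supporting experiment: give both groups 100 µM cyclothiazide, and keep time-matched slices without it to distinguish drug effects from drift.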